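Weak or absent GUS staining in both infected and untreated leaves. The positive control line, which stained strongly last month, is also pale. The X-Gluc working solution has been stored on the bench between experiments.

The likeliest cause is degraded X-Gluc. A pale positive control points to the assay, and the working solution deteriorates at room temperature and in light. These leaves can't yet tell you whether infection induces your reporter.

Make a fresh stock in dimethylformamide and keep it in dark aliquots at −20 °C. On the day, dilute it to 1 to 2 mM in 50 mM sodium phosphate at pH 7.0, with 10 mM EDTA, 0.1% Triton X-100 and 0.5 mM each of potassium ferricyanide and ferrocyanide. Stain halves of the same control leaves in old and new solution overnight at 37 °C, then clear in 70% ethanol. If only the fresh solution gives strong blue, you have your answer.

If both are pale, work through these in order:

1. The substrate may not be getting in, especially if blue appears only at cut edges. Vacuum infiltrate for 5 to 10 minutes, repeating until the leaves look waterlogged. A 20 minute pretreatment in ice-cold 90% acetone, followed by a buffer rinse, also helps.
2. The powder or buffer may be at fault. Check the pH and incubator temperature, and borrow X-Gluc that is working for someone else. Let the bottle warm before opening it, since moisture shortens its life.
3. The control plants may have changed through age or silencing, particularly if they are from a new generation. Try young seedlings from last month's seed batch.

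If staining still fails, a fluorometric MUG assay on leaf extracts will show whether active enzyme is present, independently of X-Gluc and penetration.

Once the control stains properly, repeat with fresh infected, mock-treated and untreated leaves, because tissue already cleared in ethanol won't restain reliably. The mock matters because wounding alone activates many defence promoters. If your test line stays blank beside a strong control, try other time points and independent lines, and check induction of the native gene by RT-qPCR.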